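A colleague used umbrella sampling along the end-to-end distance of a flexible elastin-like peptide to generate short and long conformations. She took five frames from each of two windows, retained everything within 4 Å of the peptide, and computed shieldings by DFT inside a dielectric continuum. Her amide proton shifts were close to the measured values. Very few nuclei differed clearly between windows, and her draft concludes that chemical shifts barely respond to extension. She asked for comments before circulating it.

Retaining nearby solvent is customary, but it is flawed when so few frames are being compared. Each of her ten structures carries an accidental pattern of water contacts that a real measurement would average away. The resulting variation within windows can conceal most of the contrast between them. Good absolute shifts offer no reassurance, because subtraction removes a constant error and leaves random variation behind. Her conclusion should wait until she has used the continuum by itself.

I suggest these revisions:

1. In each window, she should use a typical frame and the four most like it, staying within about 2 Å RMSD. Equal end-to-end distance does not ensure equal shape.
2. The first water shell should serve only as a frozen cage during PM7 relaxation and be removed afterward.
3. UCBShift-X, SPARTA+ and PPM should come before further DFT. They omit some nuclei, but cost almost nothing and are likely to do at least as well at separating the windows.
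4. She can then repeat the GIAO jobs in COSMO (ε = 78.4), with ωB97X-D3/cc-pVDZ. Capped fragments holding all residues within 4 Å of each target residue will do if the whole chain is too costly. Trying other functionals is unlikely to help.
5. After converting with δ = σ(ref) − σ + δ(ref), she should report S = |mean_short − mean_long| / √[(SD_short² + SD_long²)/2] for every nucleus, since no class of atom is dependably sensitive.
6. Values beyond 3.29 count as hits, most convincingly when methods concur. Hits will remain a minority. Amides that replace a water contact with an internal hydrogen bond deserve a caveat, as their continuum errors may survive subtraction.

The measured, ensemble-averaged shifts should be used just to identify systematic bias. Finally, the case for dropping waters is modest and findings differ among groups. She should show both treatments' standard deviations side by side, without claiming that the tighter one is necessarily more accurate.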